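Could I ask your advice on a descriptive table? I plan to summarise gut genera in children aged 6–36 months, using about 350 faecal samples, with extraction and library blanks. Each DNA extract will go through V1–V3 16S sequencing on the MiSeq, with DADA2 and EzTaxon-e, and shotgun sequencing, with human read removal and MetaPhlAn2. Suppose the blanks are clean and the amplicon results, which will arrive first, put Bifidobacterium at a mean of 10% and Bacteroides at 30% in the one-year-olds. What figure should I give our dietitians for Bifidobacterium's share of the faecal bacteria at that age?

Let's follow a Bifidobacterium cell through the process. First it has to break open, and its thick Gram-positive wall resists lysis better than the envelope of Bacteroides. Thorough bead beating largely handles that, but without it both sequencing methods would inherit a shortfall.

Next its DNA meets the V1–V3 forward primer, usually 27F, whose common versions mismatch bifidobacterial 16S genes at several positions. In the early cycles, it is repeatedly passed over while better-matched templates are copied. Clean blanks cannot show this loss, and DADA2 cannot restore it. Unless our primer mix includes a Bifidobacterium-matched variant, we can expect an undercount, potentially severalfold, in an age group where the genus is often abundant. As a rough illustration, a true 30% recovered at a quarter of the efficiency of everything else would read as 10%. Bacteroides would be inflated correspondingly.

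So we shouldn't give the dietitians 10%. The real share is probably higher, and we have no reliable correction factor. We should check the primer sequence and lysis method, then report the one-year-olds' mean and spread from MetaPhlAn2, which avoids this primer bias. If they need a figure sooner, we can run Bifidobacterium-specific and suitably matched total bacterial qPCR on the same extracts.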